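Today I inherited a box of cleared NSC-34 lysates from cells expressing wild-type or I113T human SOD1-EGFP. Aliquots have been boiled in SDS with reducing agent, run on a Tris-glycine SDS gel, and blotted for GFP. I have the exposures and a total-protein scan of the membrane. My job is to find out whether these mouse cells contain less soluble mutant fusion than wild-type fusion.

I should keep the EGFP samples and quantify the blot as usual. I would need tdTomato for a native activity gel, where mouse SOD1 runs close to the EGFP fusion and contributes to its apparent activity. These samples were denatured, however, so the much smaller mouse protein separates by size, and the GFP antibody does not detect it anyway. I will choose an exposure in the linear range, subtract background, divide each fusion band by its lane's total protein, and compare I113T with wild type across replicates.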